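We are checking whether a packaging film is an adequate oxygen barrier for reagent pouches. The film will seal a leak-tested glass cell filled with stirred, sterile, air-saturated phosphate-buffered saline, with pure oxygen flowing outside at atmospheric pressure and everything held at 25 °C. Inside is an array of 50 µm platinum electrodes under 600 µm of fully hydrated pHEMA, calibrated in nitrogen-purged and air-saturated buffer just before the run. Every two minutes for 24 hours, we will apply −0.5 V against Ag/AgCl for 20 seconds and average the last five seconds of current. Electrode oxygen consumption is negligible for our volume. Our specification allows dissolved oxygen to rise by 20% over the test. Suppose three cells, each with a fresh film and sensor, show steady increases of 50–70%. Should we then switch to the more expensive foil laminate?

Pure oxygen outside could eventually raise the dissolved concentration almost fivefold, so a steady climb of 50–70% is physically reasonable for a permeable film. Leak testing makes a bad seal unlikely, and constant temperature removes a major influence on electrode response. Sterility rules out respiration, while the thick gel over such small electrodes should make stirring variations unimportant.

What you record, though, is current, which depends on the sensor's sensitivity as well as on oxygen. You establish that sensitivity once, then apply 720 pulses, amounting to four hours of cathodic polarization. Will it stay constant? Repeated reduction can strip oxide and contaminants from platinum and make it more active. Oxygen reduction also generates hydroxide beneath the gel, which may alter the polymer or loosen its contact with the electrode. Because oxygen diffuses much more readily through buffer than through pHEMA, even a thin liquid gap could raise the current. Full hydration prevents initial swelling, and negligible consumption protects the bulk solution, but neither excludes these local changes.

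If sensitivity crept up by half, a perfect barrier would appear to admit 50% more oxygen, and a film allowing an acceptable 10% rise would read as 65%. The trace could be just as smooth as real permeation. Three fresh sensors would not settle the matter, because they share the same construction and pulse history and could all drift alike. You would then pay for foil on every pouch because of a change in the electrodes.

I cannot tell from these facts whether drift would be that large, and the film may well be inadequate. Fortunately, the explanations predict different things when the used sensors go back into the calibration buffers. After a real oxygen rise, the air-saturated reading will return to its original value, whereas after drift it will stay high.

Hold the foil order until you have repeated both calibration points immediately after the run, using the same pulse schedule and letting the gel equilibrate. Switch if the corrected rise still exceeds 20%.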